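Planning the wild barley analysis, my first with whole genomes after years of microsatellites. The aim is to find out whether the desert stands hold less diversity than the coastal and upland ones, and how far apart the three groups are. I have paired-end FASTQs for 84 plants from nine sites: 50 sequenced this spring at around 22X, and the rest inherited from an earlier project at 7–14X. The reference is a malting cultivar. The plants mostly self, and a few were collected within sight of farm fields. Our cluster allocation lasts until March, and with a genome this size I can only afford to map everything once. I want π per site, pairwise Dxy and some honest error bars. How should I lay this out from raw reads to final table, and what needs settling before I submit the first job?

I'd map everything identically, call variant and invariant sites jointly, and use pixy. First settle the reference (MorexV3 is standard) and check whether sequencing batch tracks habitat, since shallow genomes can look reference-like and less diverse. Pilot two plants to budget time and storage.

- Run fastp and BWA-MEM2, mark duplicates and keep CRAMs. Barley's long chromosomes need CSI indexes for BAMs and VCFs.
- Call with bcftools at mapping quality 30. Mask repeats, excess depth, excess heterozygosity and genotypes under five reads. Skip MAF, Hardy-Weinberg and strict call rate filters (variable sites go missing most often).
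- Screen for crop introgression against published cultivar genotypes, and flag near-identical plants. Report results with and without both.
- Plot each plant's distance to the reference against depth, by habitat. Use plants above where it levels off, keeping shallower ones for depth-matched comparisons.
- Calculate π and Dxy from summed counts. Bootstrap 10 Mb blocks, and use stands as replicates for habitat comparisons.

Finally, downsample some deep alignments to 7X and recall. If π holds, keep every plant. If it shifts and stands lack deep plants, equalize depth or use ANGSD, neither of which needs remapping.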